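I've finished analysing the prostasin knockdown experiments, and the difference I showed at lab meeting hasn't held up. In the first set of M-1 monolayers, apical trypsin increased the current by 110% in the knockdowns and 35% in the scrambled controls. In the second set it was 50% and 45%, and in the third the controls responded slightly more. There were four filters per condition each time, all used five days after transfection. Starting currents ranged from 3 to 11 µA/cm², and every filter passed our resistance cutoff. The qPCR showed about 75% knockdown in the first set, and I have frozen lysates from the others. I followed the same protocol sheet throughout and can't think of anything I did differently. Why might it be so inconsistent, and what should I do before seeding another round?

Variable knockdown is my first suspect, since only the first set was verified. However, that result could also have been chance, as you effectively have three replicates. Before reseeding:

1. Measure prostasin in the frozen lysates by western blot, or qPCR if the buffer allows. Poor knockdown would point to transfection efficiency or recovery by day five.
2. Plot each filter's absolute current before and after trypsin, using amiloride-sensitive current if available. The same 3 µA/cm² rise is 100% of your lowest baseline but 27% of your highest. Prostasin loss should lower baseline while largely sparing the final current.
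3. Compare passage, serum lot and trypsin aliquots.
4. Check your traces, since trypsin responses can peak and fade, though M-1 cells may differ. If yours fade or drift, use one fixed early reading and add matched vehicle filters next round.

If knockdown faded, compare days three and five before repeating. If it held and absolute currents overlap, prostasin probably isn't limiting under these conditions.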